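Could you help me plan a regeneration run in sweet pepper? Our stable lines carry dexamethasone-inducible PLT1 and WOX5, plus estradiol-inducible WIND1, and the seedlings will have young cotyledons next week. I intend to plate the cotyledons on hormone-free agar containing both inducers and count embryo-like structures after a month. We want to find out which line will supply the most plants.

A high count of globular structures need not mean many plants. In PLT1/WOX5 tomato, dexamethasone throughout the medium produces masses that arrest, whereas a loaded bead gives fewer embryos that can mature. Beads also work in stable pepper with WIND1 co-induced, so I would start there.

Drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Equilibrate the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8. Soak them again in that medium with 10 µM dexamethasone, adding 1 µM estradiol for WIND1.

Put the cotyledons on agar without hormones or inducers, and set a bead on each upper surface. A two-hour loading soak and one bead, left until embryos show, are starting guesses.

Expect embryos in two to four weeks and rooted plants within about eleven. Rank your lines by cotyledonary embryos and rooted plants per explant. The evidence is qualitative, so include solvent-only beads and a few of your planned plates.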